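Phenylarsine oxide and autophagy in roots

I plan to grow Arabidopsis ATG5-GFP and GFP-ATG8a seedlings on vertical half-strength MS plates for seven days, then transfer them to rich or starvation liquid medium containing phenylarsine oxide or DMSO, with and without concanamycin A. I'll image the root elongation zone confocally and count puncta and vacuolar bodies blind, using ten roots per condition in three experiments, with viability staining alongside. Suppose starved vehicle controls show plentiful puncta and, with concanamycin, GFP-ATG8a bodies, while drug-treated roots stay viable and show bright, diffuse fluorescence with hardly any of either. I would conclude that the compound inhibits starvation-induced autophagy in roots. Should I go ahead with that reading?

A root lifted from agar into liquid experiences handling, submersion and a change in nutrients, any of which might stimulate autophagy. The rich-medium and DMSO controls share that transfer, however, so I can separate its effects from those of starvation and the drug. Plentiful puncta and vacuolar bodies in starved controls show that the response is still running when the roots reach the microscope.

Next, the cell takes up phenylarsine oxide, which binds closely spaced thiols on many proteins. Could it simply be dying or losing its reporter? The viability staining and bright fluorescence argue against both. A living cell could still have disturbed energy supply or trafficking, but those would be routes to inhibiting autophagy, and the proposed conclusion claims neither selectivity nor a particular target.

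I then follow GFP-ATG8a. Few puncta might mean that autophagosomes are being cleared faster, but in that case their contents should accumulate as bodies when concanamycin A prevents vacuolar breakdown. They do not. If autophagosomes formed but could not fuse with the vacuole, I would expect cytoplasmic puncta to build up, and that is not seen either.

Could the drug merely stop concanamycin from working? That might explain the missing bodies, but it would not explain the loss of puncta without concanamycin. ATG5 is especially helpful here, because it visits the growing phagophore and leaves before vacuolar delivery. Its diffuse distribution points towards an early block. Individual visits are brief, but controls imaged in the same way show that they can be caught.

I would go ahead with the reading as stated. The risk of an imaging or turnover artefact looks small, and I am fairly confident these results would mean that phenylarsine oxide inhibits starvation-induced autophagy in the root cells examined, at the dose and exposure tested.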